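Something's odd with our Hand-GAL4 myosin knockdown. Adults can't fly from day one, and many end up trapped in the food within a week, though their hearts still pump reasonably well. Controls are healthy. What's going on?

My best bet is that you've disabled the wing hearts. Hand-GAL4 is active in these small thoracic pumps, which clear epidermal cells from the wings after eclosion. Without them, the wing surfaces don't bond properly and flies can't fly, even with a working heart. Damaged wings probably also get them stuck, inflating the apparent cardiac effect on lifespan.

Compare day-old wings with controls, then work through these possibilities:

1. Cloudy, blistered or fluid-filled wings point to the wing hearts. Confirm by adding UAS-GFP and watching for beating beside the scutellum. To bypass the problem, use tub-GAL80ts, rearing at 18 °C and shifting to 29 °C two days after eclosion.
2. Normal wings with poor jumping or climbing suggest knockdown in skeletal muscle. Flight is very sensitive to Mhc dose, so slight leakiness is enough. Test hairpin-only flies if your controls didn't include them, stain thoraces with phalloidin, and change the hairpin or driver accordingly.
3. Swollen crops or abdomens suggest gut failure, since Hand-GAL4 also drives in visceral muscle. This could contribute to the early deaths alongside either problem above. Feed blue dye and compare clearance with controls.

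Meanwhile, keep all vials on their sides with a strip of filter paper and flip every two days. If survival recovers, the flies were mostly just getting stuck.

If wings are damaged, measure lifespan with both wings clipped near the hinge on the day of eclosion, including controls and normal-looking flies. Run winged groups alongside to see how much of the deficit clipping removes. For any claim about cardiac effects on lifespan, repeat with tinCΔ4-GAL4, which spares the wing hearts, checking its wings and flight too.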